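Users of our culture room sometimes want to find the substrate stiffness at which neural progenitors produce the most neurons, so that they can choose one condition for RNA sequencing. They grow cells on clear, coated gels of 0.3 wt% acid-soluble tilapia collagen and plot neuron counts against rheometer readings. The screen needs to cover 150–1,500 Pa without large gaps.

1. Crosslink at an NHS:EDC molar ratio of 0.1, because the habitual 0.5 spaces stiffness unpredictably and could hide the optimum.
2. Use 22, 37, 53, 77 and 100 mM EDC for roughly even steps. Gels are unstable at 10 mM, and stiffness levels off beyond 100 mM.
3. Leave out neutralizing buffer, which encourages cloudy fibrils.
4. Wash six times in PBS, 40 minutes each, to remove residual reagents.
5. Confirm each modulus before choosing the sequencing condition, since these partly interpolated recipes reflect a single laboratory's collagen.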